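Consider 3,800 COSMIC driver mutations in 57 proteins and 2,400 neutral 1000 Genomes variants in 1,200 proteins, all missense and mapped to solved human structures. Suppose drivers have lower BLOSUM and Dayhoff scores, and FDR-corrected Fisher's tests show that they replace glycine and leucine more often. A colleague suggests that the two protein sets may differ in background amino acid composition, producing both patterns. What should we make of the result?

The colleague's mechanism is possible in principle, since a protein set richer in glycine and leucine offers more of them to mutate. The question is whether the difference could be large enough.

Glycine makes up roughly 7% of residues in typical folded human proteins, and leucine roughly 9 to 10%. Individual proteins vary by a few percentage points, but pooling dozens averages out much of this. Even allowing for uneven mutation counts among the 57 proteins, the sets probably differ by about a point or less. Both are also restricted to solved structures, which removes most of the low-complexity sequence responsible for extreme compositions. With these sample sizes, a difference needs to be roughly two points to survive correction, so composition could contribute to a marginal result but is unlikely to create both enrichments.

It is a weaker explanation still for the substitution scores. These depend on the replacement as well as the original residue, and shifting a few per cent of the starting residues would move a mean BLOSUM score by only about a tenth of a unit or less. Selection explains both patterns readily: population variants are depleted of disruptive changes, whereas drivers alter function, and replacing glycine or leucine often disturbs backbone geometry or core packing.

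The result is best taken at face value: drivers in these data are less conservative and more often replace glycine and leucine. Normalising to each protein's residue frequencies would answer the colleague cheaply, and should adjust the magnitudes while leaving the conclusion intact.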